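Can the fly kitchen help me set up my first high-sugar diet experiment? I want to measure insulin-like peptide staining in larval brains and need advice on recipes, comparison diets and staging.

Most fly kitchens can make custom food, so ask yours a week or two ahead. I would request the Musselman 2011 diets, based on Bloomington semi-defined food, with 0.15 M sucrose for controls and 1 M for high sugar (about 51 and 342 g per litre). Have both made together, with identical yeast and final volume. Use 0.7 M if survival is poor.

Those two diets are enough to start. Add control larvae starved overnight on agar as a staining reference, since they retain Dilp2 in their insulin-producing cells. Osmotic controls are hard to interpret at these concentrations because they can affect feeding and survival.

Collect eggs for four hours on juice plates, then transfer 30 to 40 newly hatched larvae per vial at 25 °C, with at least three vials per diet. High sugar delays development by several days, so pilot the timing and stagger collections. Compare feeding third instars matched by time since the moult, identifying the instar by mouth hooks and spiracles.

Dissect 10 to 15 brains of one sex per group, fix in 4% formaldehyde for 20 to 30 minutes, stain together and use identical confocal settings. Brighter Dilp2 can mean greater production or reduced release, so pair it with transcript or circulating Dilp2 measurements. Source the antibody early, as it often comes from other labs.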